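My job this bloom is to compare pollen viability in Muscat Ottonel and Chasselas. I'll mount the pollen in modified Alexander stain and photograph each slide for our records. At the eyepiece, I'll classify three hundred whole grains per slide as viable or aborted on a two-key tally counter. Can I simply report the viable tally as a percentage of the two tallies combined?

Muscat Ottonel commonly has small fuchsin-stained blobs beside its viable grains. These matter when software divides a green-channel count by a red-channel count, because they register only in green and inflate viability if counted. That calls for a separate, checked minimum area in each channel. My numbers, though, come from recognizing whole grains by eye, and the photographs are only records. Whatever the blobs are, they enter neither tally, so there is nothing to correct. I'll count as planned and report 100 × viable/(viable + aborted) for each slide.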